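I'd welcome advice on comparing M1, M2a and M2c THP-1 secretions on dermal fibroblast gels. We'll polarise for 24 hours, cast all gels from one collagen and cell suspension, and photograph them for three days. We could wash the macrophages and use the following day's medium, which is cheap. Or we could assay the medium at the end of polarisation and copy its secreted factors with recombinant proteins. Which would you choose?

Most people would worry about variation between gel preparations, but your single suspension takes care of that. I'm more concerned that one option samples a triggered process only after a day has passed. Whatever rises quickly and then clears will be underrepresented. Brain imagers meet this when tracing pathways with manganese: some regions brighten within hours and fade by the next day, probably because clearance overtakes supply, so a late scan understates them.

Your second-day medium is that late scan. M1 THP-1 cells release TNF-α, IL-1β and IL-18 early, and these largely vanish with the medium change, while IL-8, MCP-1 and TGF-β persist. All three media could differ from plain medium yet match each other, persuading you that subset is irrelevant.

Take the second route, which preserves the burst without the LPS and IFN-γ that alter compaction themselves. Spin the 0–24 hour medium, freeze it at −80°C, and measure those six factors, IL-12 and the polarising cytokines in at least three batches. Make each cocktail at the mean concentrations, leaving out the polarising agents. At matched serum, preferably 2.5%, run plain medium, early medium, agents alone, cocktail alone and cocktail plus agents. If the last approximates early medium, compare the cocktails alone through 72 hours.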